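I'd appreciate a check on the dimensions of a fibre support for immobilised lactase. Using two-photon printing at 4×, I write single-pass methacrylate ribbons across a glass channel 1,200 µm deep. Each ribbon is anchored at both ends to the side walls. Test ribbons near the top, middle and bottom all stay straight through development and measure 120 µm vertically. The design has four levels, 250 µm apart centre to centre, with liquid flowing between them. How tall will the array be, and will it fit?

The usual calculation gives the height of N levels as (N − 1)s + h, where s is their spacing and h is the developed height of one. Its flaw appears when layers must fuse to support each other. At low magnification, apparently overlapping layers can shrink or part in the solvent, perhaps because their margins are poorly crosslinked. Such builds may need a spacing around five times finer than expected, found by developing multilayer blocks.

Your ribbons, however, are each held by the glass walls. No level depends on a bond to another, and you have already shown that the individual ribbons withstand development at the relevant depths. The ordinary calculation applies, and there is no fusion limit to search for.

1. Calculate the overall height. With four levels, it is 3 × 250 + 120 = 870 µm.
2. Calculate the opening between neighbouring levels. This is s − h, or 250 − 120 = 130 µm.
3. Centre the array in the channel. The spare depth is 1,200 − 870 = 330 µm, which leaves 165 µm above and below.
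4. Place the ribbon centres 225, 475, 725 and 975 µm above the floor. These are positions inside the resin, so apply your printer's normal correction between stage travel and focal depth.
5. Write the ribbons with the power, speed, span and wall treatment used for your tests. If you change the exposure, measure a developed ribbon again and update h.
6. Develop the channel by the same procedure, allowing the solvent to clear uncured resin from between the levels.
7. Take a side view of the first finished device as a routine check that the ribbons are attached and the openings are clear.

The array should be about 870 µm tall and fit with room to spare, so go ahead with the design.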